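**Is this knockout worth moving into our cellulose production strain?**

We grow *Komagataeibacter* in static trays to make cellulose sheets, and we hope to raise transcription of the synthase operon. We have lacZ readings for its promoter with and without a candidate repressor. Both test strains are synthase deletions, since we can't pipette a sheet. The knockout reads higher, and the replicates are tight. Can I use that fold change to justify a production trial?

**Best answer:** Not yet. Losing the synthase may interact with losing the regulator, so a shared deletion can create an increase that your producer would barely show. Put the same single-copy reporter into cellulose-producing parent and knockout strains. Grow all four under tray conditions, disperse sheet and liquid together, and check normalisation against total protein. Base your decision on the producing pair's ratio and confidence interval. Compare it with the synthase-deficient ratio only to test for interaction. Evidence for this problem comes from another species, so your ratios may agree, but tight replicates cannot establish that.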